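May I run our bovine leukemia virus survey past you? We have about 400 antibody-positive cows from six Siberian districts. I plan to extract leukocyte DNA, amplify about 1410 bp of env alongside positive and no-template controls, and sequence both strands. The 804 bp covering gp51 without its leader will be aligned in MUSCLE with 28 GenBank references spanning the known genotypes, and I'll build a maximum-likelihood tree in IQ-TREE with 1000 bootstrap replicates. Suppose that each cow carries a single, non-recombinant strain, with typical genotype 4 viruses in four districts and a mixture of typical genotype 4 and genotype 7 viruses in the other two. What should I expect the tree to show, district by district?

Bovine leukemia virus varies little, so the first question is whether 804 bp carries enough signal. Genotypes 4 and 7 are close relatives, but a rough divergence of 3% gives about 25 differences, generally more than separate typical members of either genotype. Resolution would fail only if those differences shrank to a handful, and gp51 is the standard region for defining these groups.

The field sequences and references also differ in origin, and possibly in length. References covering only a short part of gp51 could be placed loosely, so all should be trimmed to the same region and checked for coverage. Differences in country, year or sequencing method should contribute too few changes to move a typical strain between genotypes, particularly with both strands read.

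The tree should therefore place all sequences from four districts with the genotype 4 references, while sequences from each of the other two split between the genotype 4 and genotype 7 clades. Each cow will appear as one tip in one clade. Support should be reasonably good for the genotypes but weak within them, with many identical or nearly identical sequences. Districts need not form their own clades, and genotype 4 sequences from all six may intermingle.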